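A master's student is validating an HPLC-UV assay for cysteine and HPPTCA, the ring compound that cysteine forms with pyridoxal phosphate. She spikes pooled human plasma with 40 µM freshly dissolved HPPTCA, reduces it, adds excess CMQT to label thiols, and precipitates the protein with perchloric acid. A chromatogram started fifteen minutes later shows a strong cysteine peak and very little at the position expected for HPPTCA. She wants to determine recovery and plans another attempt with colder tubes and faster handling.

**1. Will colder, faster handling help?**

No. Although unlabelled HPPTCA is unstable, a tiny peak is expected this early because little has been labelled yet. Residual CMQT captures it gradually after acidification, presumably as acid opens the ring. Cysteine was labelled before the acid step, which explains why its peak is already strong and will change little.

**2. What should she do instead?**

She should let spiked plasma, unspiked plasma and calibrators stand acidified for five hours at room temperature, with the excess CMQT still present and without neutralizing them. She can then centrifuge and inject without hurrying, since the derivative persists for at least 48 hours. With results in µM, percentage recovery is 100 × (spiked result − unspiked result) / 40.

**3. How can she tell that she has waited long enough?**

The timing has not been widely replicated, so she should follow one preparation with hourly injections and another a day later. HPPTCA should rise and level off while cysteine stays nearly constant. All her measurements belong on that plateau.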